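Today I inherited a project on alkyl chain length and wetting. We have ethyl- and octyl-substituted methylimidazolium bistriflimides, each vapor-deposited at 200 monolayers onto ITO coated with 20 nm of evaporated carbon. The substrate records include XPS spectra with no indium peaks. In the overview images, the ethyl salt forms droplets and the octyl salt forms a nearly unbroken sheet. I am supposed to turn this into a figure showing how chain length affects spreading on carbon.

I should verify that the carbon survived deposition and build the figure only from doses where it did. Around 200 monolayers, these salts can shift such a coating enough to uncover ITO. The spectra on file predate that possibility, and measuring exposed areas would probably make carbon seem less wettable than it is.

My first job is SEM at 20,000–100,000×. For the ethyl salt, I will search between droplets for ITO grains, shrunken carbon, and a population of much smaller droplets. The octyl sheet needs inspection too, because pinholes can hold nanodroplets resting on oxide. Wherever I have doubts, I will look for an AFM step of about 20 nm. Fresh XPS could corroborate an opening, though I cannot trust a missing indium peak under so much liquid.

Then I need both salts at 25, 50, 100, 150, and 200 monolayers, inspected the same way. I will calculate each monolayer thickness as h = [M/(N_A ρ)]^(1/3) from molar mass M, Avogadro's constant N_A, and density ρ. Each run gets its own bare ITO slide, and one slide of each surface stays undosed for texture and roughness comparisons.

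I will mask out breaches and the coating's rim, where liquid can get underneath. I will also avoid the uncoated margin, whose droplets may be oversized.

The figure will use one dose that both coatings tolerate, perhaps 50 or 100 monolayers. Any damaged originals get labeled as altered surfaces with apparent angles, without adhesion values. If the ethyl salt goes from a film to droplets as the dose rises, I will note that a wetting layer may remain beneath them.

Knowledge of this failure comes mostly from qualitative images, so mine must decide the cutoff. I will not claim to know whether missing carbon dispersed or merely detached and contracted.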